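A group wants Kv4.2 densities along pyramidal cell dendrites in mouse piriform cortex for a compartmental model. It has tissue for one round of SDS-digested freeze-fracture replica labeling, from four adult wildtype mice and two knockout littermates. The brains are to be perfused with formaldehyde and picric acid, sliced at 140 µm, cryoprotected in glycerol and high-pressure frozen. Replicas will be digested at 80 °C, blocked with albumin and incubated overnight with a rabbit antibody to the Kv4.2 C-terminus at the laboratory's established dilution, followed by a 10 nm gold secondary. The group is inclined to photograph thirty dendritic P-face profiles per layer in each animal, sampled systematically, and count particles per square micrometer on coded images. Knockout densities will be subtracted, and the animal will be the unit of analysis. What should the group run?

The labeling scheme suits the target. The Kv4.2 C-terminus is cytoplasmic, so it should be accessible on the P-face after digestion, and the fixation and antibody conditions are routine. Coded images and systematic sampling limit the temptation to favor well-labeled membrane, while analysis by animal avoids treating hundreds of profiles as independent.

Subtraction assumes that knockout replicas carry the same background as wildtype ones. Compensatory changes in related channels would matter only if the antibody recognized them, and appreciable cross-reaction would show itself as high knockout labeling. Background can also vary between replicas, but littermate tissue processed in one round with one dilution is about as closely matched as the method allows. Two knockouts should suffice if their counts are low.

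The less secure match is between the profiles counted in different layers. A replica exposes fragments of dendrite, usually without the parent soma, and the mixture of cells supplying them changes with depth. Superficial profiles will mostly be apical dendrites of principal cells, whereas deeper samples may contain a different share of interneuron dendrites with their own Kv4.2 levels. A change in that mixture could pass for a gradient along pyramidal dendrites, and knockout subtraction would not remove it. The size of this risk is uncertain, but spines offer a practical way to exclude most interneurons. They will not exclude semilunar cells, so the superficial values will still describe a somewhat mixed population.

The group should run the preparation and labeling as planned, counting a profile toward the thirty only if it shows an emerging spine or a fractured spine neck, judged at a magnification too low for the gold to influence selection. Because labeling efficiency is unknown, the corrected densities should set the relative distribution across the model's layers, with the overall conductance fitted to recorded A-type current.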